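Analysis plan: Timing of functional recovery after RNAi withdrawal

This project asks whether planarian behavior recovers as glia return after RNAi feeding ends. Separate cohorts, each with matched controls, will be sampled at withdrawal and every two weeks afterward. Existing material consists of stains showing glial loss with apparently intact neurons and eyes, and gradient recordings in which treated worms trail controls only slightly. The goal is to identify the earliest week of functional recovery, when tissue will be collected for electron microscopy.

Recovery will be judged by how well phototaxis withstands sustained stimulation. Rested worms can perform almost normally without glia, so routine recordings could declare recovery before any has occurred.

Each cohort will first complete a five-minute run from the gradient's midpoint, shielded from outside light. Treated and control worms will then spend 20 minutes in planarian water on an orbital shaker at 50 to 100 rpm, lit directly by an LED from 25 to 30 centimeters. Dishes and volumes will match, and temperature will be held steady. A second run will follow immediately, with no dark acclimation and with batches staggered to equalize transfer times.

Settings will be piloted on spare controls, reduced if those animals suffer, and then fixed. An unstimulated subset will run twice to reveal any effect of retesting.

Position will be scored each minute, increasing toward the dark, and worms that never arrive will remain in the dataset. The primary quantity at each week will be:

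Δ = (treated after − treated before) − (control after − control before).

A mixed model will account for batches and repeated observations. Secondary analyses will examine speed and heading, and will test positions against the midpoint at minutes one through five using one-sample t-tests with Bonferroni correction.

Because this challenge has little replication behind it, we will first require a clearly negative Δ at withdrawal. Without one, the assay cannot date recovery. Otherwise, tissue collection will be assigned to the earliest week when baseline performance is near that of controls and the confidence interval for Δ lies within a prespecified margin around zero.

Every cohort will be stained after testing, since partly restored glia may leave a deficit too small to detect. Parallel recovery of glia and behavior will support a link without proving it, because gene expression may also be returning in other tissues.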